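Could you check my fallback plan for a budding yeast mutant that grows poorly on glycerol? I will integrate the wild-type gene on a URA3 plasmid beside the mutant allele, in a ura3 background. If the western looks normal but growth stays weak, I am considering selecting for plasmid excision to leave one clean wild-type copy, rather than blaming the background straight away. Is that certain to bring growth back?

Stopping at the western could make you blame a second mutation for a defect that belongs to the engineered locus. Protein abundance does not prove function. In the bacterium Pseudomonas aeruginosa, a parB integrant can show normal-looking Par proteins yet keep motility and segregation defects that restoring the locus corrects. That failure is a single unquantified observation, and in yeast it is only a risk.

No, excision is not certain to restore growth, because your strain really could have a defect elsewhere. It is still the right test.

First compare the integrant with wild type and an empty-vector control, and accept the complementation if growth is restored. Otherwise, grow it without selection and plate on 5-fluoroorotic acid to select loss of URA3. Either allele can remain, so verify a single wild-type locus by PCR and sequencing. Then compare wild type, mutant, integrant and a few revertants on the same glycerol medium, using precultures at the same growth phase.

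If the revertants recover, assign the defect to the locus. If they don't, investigate the background.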